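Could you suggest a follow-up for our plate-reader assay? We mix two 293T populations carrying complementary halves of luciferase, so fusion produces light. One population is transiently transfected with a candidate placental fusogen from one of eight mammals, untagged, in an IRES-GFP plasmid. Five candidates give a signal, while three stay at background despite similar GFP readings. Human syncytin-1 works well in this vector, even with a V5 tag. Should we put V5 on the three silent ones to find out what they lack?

Take the cassette out before you put a tag in. A downstream IRES-GFP can make a weak fusogen appear inactive, and a luminometer cannot detect fusion that never happened. Similar GFP readings do not settle this, because GFP is translated independently of your candidate. Nor does a robust syncytin show what weaker proteins will tolerate.

1. Clone all eight into the same backbone, each untagged and alone on its transcript. Test the three silent candidates first, and base your calls on this format.
2. Run old and new plasmids together at 18 and 48 hours, with empty vector and syncytin-1. Check transfection with GFP in separate wells.
3. Stain nuclei and F-actin in duplicate wells to confirm syncytia.
4. Report any candidate that reproducibly works only without the cassette as fusogenic, with detection depending on the construct.
5. For those still silent, report no detectable fusion under these conditions. Then examine expression and surface delivery, remembering that V5 can disturb both.

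How often this masking affects placental fusogens is unknown. Step 2 checks it for yours.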